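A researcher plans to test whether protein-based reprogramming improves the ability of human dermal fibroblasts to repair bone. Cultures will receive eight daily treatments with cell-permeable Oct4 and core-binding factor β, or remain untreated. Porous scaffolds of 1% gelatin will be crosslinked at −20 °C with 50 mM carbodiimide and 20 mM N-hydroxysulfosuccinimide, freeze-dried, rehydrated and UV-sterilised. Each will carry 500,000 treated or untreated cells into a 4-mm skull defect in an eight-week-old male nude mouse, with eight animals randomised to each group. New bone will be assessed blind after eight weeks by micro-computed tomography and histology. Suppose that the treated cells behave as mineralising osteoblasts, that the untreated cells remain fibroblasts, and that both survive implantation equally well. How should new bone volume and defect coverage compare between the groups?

Let's start with what this assay relies on. Skull defect repair is usually tested with bone-forming cells, such as osteoblasts or marrow stromal cells, on a porous carrier. It needs cells that survive and deposit mineralised matrix, a host that accepts them, and a hole that will not close unaided. Our cells began in skin, but we are given that the treated ones behave as osteoblasts and that survival is equal. The nude mouse limits rejection, and a 4-mm defect normally stays largely open at eight weeks.

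Could the gelatin itself recruit host bone that we then credit to the cells? It offers attachment sites and pores, so we should expect some ingrowth from the rim and dura. But plain crosslinked gelatin has no mineral phase or added growth factor, and it is a weak stimulus for bone formation. Both groups also get the same scaffold. To hide the difference, it would have to nearly fill the defect by itself, which is unlikely. A cell-free scaffold would measure that background, but we don't need one to compare treated with untreated cells.

We might also ask whether micro-computed tomography could mistake a mineral deposit for bone, since it assumes that dense material is bone tissue. The gelatin starts out essentially radiolucent, and histology will show whether the mineral lies in organised matrix containing osteocytes, so the plan already covers this.

We should therefore expect greater new bone volume and greater defect coverage with the treated cells. Untreated fibroblasts should leave mostly fibrous tissue with a little bone at the margins, while treated implants should form bone further across the defect, though not necessarily closing it. We can attribute that difference to the treatment of the cells, whether they build all the extra bone themselves or also recruit host cells to help.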